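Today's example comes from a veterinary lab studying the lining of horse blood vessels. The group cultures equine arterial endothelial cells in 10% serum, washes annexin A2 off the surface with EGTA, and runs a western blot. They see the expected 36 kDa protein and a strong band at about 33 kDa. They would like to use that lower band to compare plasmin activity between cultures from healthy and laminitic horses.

Would you accept that band as a plasmin readout? It is tempting, since annexin A2 helps generate plasmin. But serum can bring along a chymotrypsin-like activity that apparently cuts just five residues from plasmin's site. Your gel merges the products, and the other enzyme may account for most of them. Silence either protease and its partner carries on. So you have to block them separately and together.

First, prepare two sets of wells. Leave one unstripped, and strip the other with 10 mM EGTA in Hank's solution lacking calcium and magnesium, for 20 minutes at 4°C. Plasmin's share shows more clearly after stripping.

Second, give each set four treatments in its normal medium: nothing, 0.66 µM α2-antiplasmin, 30 µM chymostatin, and the two combined. Have them present from the outset, for up to 24 hours. Chymostatin is short-lived in water, so add it fresh.

Third, elute with EGTA, spread out the 30–36 kDa region, and use a C-terminal antibody that recognizes the horse protein. Lysate of stripped cells marks full length.

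Fourth, look at shape and position as well as darkness. Antiplasmin may only sharpen the band. Chymostatin may leave a slightly larger fragment and another near 31 kDa. If it takes both to get nearly everything back to 36 kDa, the original band cannot be credited to plasmin alone.

Fifth, test the serum and supplements with a chromogenic chymotrypsin substrate, and take even weak activity seriously.

Finally, blot the medium, as plasmin inhibitors can boost release of membrane-bound annexin A2. Spin at 2,000×g for 5 minutes, then pellet the supernatant at 17,000×g for 30 minutes.

Remember that this picture comes from qualitative blots of one endothelial line. The enzyme is unidentified, and its serum origin is unproven. Plasmin might dominate elsewhere, so rerun the comparison for each new cell type, serum lot or medium.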